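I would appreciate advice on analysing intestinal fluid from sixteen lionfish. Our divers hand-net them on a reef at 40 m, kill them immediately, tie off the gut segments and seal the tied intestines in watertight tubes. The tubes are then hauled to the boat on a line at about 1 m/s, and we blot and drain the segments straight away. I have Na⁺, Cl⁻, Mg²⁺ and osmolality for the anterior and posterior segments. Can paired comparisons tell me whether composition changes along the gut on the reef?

The segments were tied and sealed before they left the bottom, and that settles it. An intact fish dragged up from depth can apparently take seawater into its intestine, creating a false absorption gradient, and would need recovery at habitat temperature. Your haul gave seawater no way in.

Proceed with the paired comparisons. Subtract posterior from anterior values within each fish, plot those differences, and report their mean and confidence interval, using a paired t-test if they look roughly normal. Read any gradient as present on the reef at collection.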